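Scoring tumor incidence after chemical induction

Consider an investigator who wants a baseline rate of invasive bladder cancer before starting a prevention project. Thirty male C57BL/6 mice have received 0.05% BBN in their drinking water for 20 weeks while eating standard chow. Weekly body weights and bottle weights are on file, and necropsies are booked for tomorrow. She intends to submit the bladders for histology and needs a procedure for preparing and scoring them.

Fix every bladder gently distended and section it at several levels, because folds and sparse sampling make invasion hard to judge. The bladder is the right organ to score here.

That choice would fail in BALB/c females on the same dose and chow. They mostly develop carcinoma of the renal pelvis or ureter, often waste or die before week 20, and usually have no bladder cancer to explain it. This investigator has C57BL/6 males, in which BBN targets the bladder and upper tract tumors are not expected over this period. She can follow the usual procedure.

1. Weigh and euthanize each mouse, then inspect the abdominal organs as at any necropsy. Save anything visibly abnormal.

2. Instill enough 10% neutral buffered formalin to smooth the bladder wall without stretching it. Tie the neck, remove the organ, and immerse it in fixative for about 24 hours.

3. Bisect the bladder lengthwise, embed both halves in paraffin, and stain sections from several levels with hematoxylin and eosin. Include every visible lesion.

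4. Have a pathologist read coded slides, with age-matched untreated bladders as the normal reference. Assign each mouse its most advanced lesion, distinguishing hyperplasia, dysplasia, noninvasive carcinoma, invasion of the lamina propria, and invasion of muscle.

5. Calculate incidence as mice with invasive carcinoma divided by mice with evaluable bladders. Give a binomial confidence interval, and list muscle-invasive cases separately.

6. Account for all thirty animals. If any could not be examined, count them first as negative and then as positive to show the possible range.

7. Report the strain, sex, supplier, diet, dose and duration alongside the result.

This figure is a suitable baseline for the prevention project, provided that the same conditions are used.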